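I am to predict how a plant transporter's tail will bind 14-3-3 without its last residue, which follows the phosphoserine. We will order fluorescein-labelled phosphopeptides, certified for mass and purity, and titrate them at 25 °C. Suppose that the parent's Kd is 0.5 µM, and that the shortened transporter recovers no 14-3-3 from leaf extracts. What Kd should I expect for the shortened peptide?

Most people would worry about a faulty synthesis, but the certificates cover that.

What bothers me is that my evidence comes from an assay needing two things to work, and I am predicting only one. When two jobs use the same part, removing it can spoil both, and the job I had in mind gets all the blame. A mutation used to separate the gene regulator YAP from its partner TEAD also loosens its hold on another partner, SRF. Responses then vanish that never needed TEAD.

In a leaf, my tail must be phosphorylated before 14-3-3 can bind, and the kinase may need that last residue too. Synthesis supplies the phosphate regardless. If I predict "no binding", I may overestimate Kd badly.

In a channel tail, this deletion looks like a knockout in cells, yet weakens the phosphopeptide only about 3- to 23-fold for most isoforms, leaving it tighter than a related, working tail. It also impairs phosphorylation. For my transporter that is only a suspicion, but scaling from the parent gives a starting guess of 1.5 to 12 µM. I will titrate 10 nM peptide with 1 nM to 100 µM protein. Separately, I will compare phosphorylation of both transporters on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.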